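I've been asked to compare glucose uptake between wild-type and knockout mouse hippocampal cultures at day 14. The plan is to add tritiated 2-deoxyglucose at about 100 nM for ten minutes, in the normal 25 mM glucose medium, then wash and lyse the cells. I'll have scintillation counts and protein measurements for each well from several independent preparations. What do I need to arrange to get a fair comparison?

My first thought is whether the 2-deoxyglucose needs a survival pilot. It would if I were using millimolar amounts to inhibit glycolysis for days. In that setting, lowering glucose and inhibitor together at 1:2 increases death in these neurons, so I could not choose a mixture by ratio alone.

But my glucose stays at 25 mM, and the label is 250,000 times less abundant. That is far too little to inhibit glycolysis, and the cells will be lysed after ten minutes. This is an ordinary tracer measurement, so a toxicity series would add nothing.

I'll give both genotypes the same labeled medium, stagger the additions to keep timing equal, and stop uptake with quick ice-cold washes. I'll include wells washed immediately after addition to estimate background, and make sure that the signal is well above it and linear over the pulse. Then I'll subtract background, divide by protein and time, and compare genotypes across independent preparations.

I'm going ahead with the tracer in normal medium as planned.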